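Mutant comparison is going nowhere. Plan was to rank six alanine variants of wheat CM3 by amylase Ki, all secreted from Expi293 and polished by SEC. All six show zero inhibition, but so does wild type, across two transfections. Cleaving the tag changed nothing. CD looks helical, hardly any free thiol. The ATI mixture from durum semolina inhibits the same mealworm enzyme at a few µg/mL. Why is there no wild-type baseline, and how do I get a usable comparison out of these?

CM3 made in 293 cells can lack both amylase and trypsin inhibition, so your preps may be fine. The cause is unsettled, but missing partners may matter. Native CM3 inhibits insect amylase as a tetramer, with two CM3 subunits plus one each of CM2 and CM16. Semolina supplies all three, plus other amylase inhibitors. Your CD and thiol results fit a folded subunit.

Try α-glucosidase first, which this form of CM3 can inhibit, though the assay needs validating. Preincubate a wild-type dilution series with 0.1 U/mL yeast enzyme in 100 mM phosphate, pH 6.8, for 15 minutes at 37 °C. Add p-nitrophenyl-α-D-glucopyranoside at or below Km and follow A405, with acarbose and mock purification controls. If wild type fails, try another enzyme source.

That ranking won't tell you about amylase binding. If you need amylase Ki, try rebuilding the wild-type complex:

- Express CM2 and CM16, mix them with CM3 at 1:1:2, and allow 30 to 60 minutes before preincubating with amylase. Titrate from about 1 nM to 1 µM, alongside CM3 alone, the partners alone and your semolina control.
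- If mixing fails, cotransfect all three with only CM3 tagged, then look for a complex of roughly 60 kDa by SEC.
- If that is also inactive, use partners purified from semolina by reversed-phase HPLC. Swapping native and recombinant subunits can identify a faulty one, and intact mass can reveal glycosylation or misprocessing.

If that works, assemble your existing variants with the same partner batches. Check each by SEC, since an alanine could disrupt assembly rather than amylase binding, and test the isolated complexes where possible.

With either enzyme, rank by IC50 relative to wild type at fixed enzyme and substrate concentrations, or fit an apparent Ki with the Morrison equation if IC50 approaches the enzyme concentration.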